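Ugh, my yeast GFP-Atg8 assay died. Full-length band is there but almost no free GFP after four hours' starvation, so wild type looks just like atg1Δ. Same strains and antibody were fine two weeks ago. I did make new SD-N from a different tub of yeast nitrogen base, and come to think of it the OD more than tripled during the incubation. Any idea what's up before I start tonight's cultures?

Your new SD-N almost certainly contains nitrogen, most likely because that tub includes ammonium sulfate. Starved cells finish their current division and arrest, so OD usually rises no more than about twofold. More than tripling in four hours means they kept growing, and unstarved wild type looks much like atg1Δ.

Check these before tonight:

1. Read the tub label. It must say "without amino acids and ammonium sulfate". The version labeled only "without amino acids" still contains ammonium. The dosing instructions are another giveaway, as the right one calls for about 1.7 g/L and the wrong one for 6.7 g/L. Remake the medium with 1.7 g/L of the correct base and 20 g/L glucose.

2. If the tub is right, consider what else went in. Dropout mix and amino acid supplements supply nitrogen, so leave them out, even for auxotrophs. If in doubt, borrow a working batch of SD-N.

3. If the recipe was right too, suspect carryover of growth medium. Wash the cells twice in SD-N or sterile water before resuspending them.

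Go ahead and start tonight's cultures as usual, since nothing here points to the strains or antibody. Tomorrow, dilute them, grow to an OD600 of about 0.6 to 1, wash and shift. Collect 1 to 2 OD units at zero, two and four hours, recording the OD each time. Wild type should level off and show clear free GFP by two to four hours, while atg1Δ should show none. Putting some wild type into the suspect medium alongside will confirm the diagnosis.

Also treat a wild-type aliquot in growth medium with 200 ng/mL rapamycin for two to four hours. That gives you a positive control independent of SD-N, and a fallback if you can't find the right base.

Before making lysates, take a quick look under the microscope at two hours. Green vacuoles in wild type but not atg1Δ mean the assay is back.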